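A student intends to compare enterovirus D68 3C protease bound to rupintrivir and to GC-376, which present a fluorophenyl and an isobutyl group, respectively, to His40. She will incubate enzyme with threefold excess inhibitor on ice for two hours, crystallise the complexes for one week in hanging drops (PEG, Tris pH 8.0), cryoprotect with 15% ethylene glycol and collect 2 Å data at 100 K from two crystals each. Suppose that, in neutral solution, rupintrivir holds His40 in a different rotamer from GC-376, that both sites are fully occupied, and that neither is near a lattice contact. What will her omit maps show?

An omit map shows density for atoms left out of the model, and at 2 Å it readily distinguishes well-ordered histidine rotamers. Histidine can move when its protonation changes, so could crystallisation pH create or erase the difference? Both complexes share the same buffer, so a pH mismatch cannot create it. Erasing it is also unlikely, since His40 should be mostly uncharged at both pH 7 and pH 8, and each covalently bound inhibitor packs against it.

With His40 and the inhibitors omitted, her maps should show clear density for each ligand and two different His40 rotamers, one beside rupintrivir's fluorophenyl group and the other beside GC-376's isobutyl group. Duplicate crystals should agree.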